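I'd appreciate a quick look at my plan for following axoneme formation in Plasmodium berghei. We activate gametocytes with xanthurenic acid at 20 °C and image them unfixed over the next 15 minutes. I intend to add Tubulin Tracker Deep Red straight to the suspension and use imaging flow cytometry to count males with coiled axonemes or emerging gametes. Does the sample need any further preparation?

These images form when the dye crosses the cell membrane and binds assembled microtubules. Entry becomes a problem in 24-hour ookinetes, which usually stay dark unless briefly permeabilized with lysophosphatidylcholine. Your experiment ends at 15 minutes, and activating males and male gametes stain directly, so keep your plan.

1. Load the cells with dye at 1:2000 under your usual nonactivating conditions, so that staining time does not consume your observation window.
2. Keep unstained and unactivated portions as references.
3. Filter through 40 µm mesh, activate, and record the time of each acquisition.
4. Select focused cells using brightfield images, keeping the shape gate wide enough for exflagellating males.
5. Score coiled axonemes and emerging gametes at each time.

Reports of which stages take up this probe vary between labs, so check a pilot sample under the microscope. Males that are visibly exflagellating should have fluorescent flagella, and should be about as common as in the unstained portion. Adding a permeabilizer would only risk disturbing the process you want to count.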